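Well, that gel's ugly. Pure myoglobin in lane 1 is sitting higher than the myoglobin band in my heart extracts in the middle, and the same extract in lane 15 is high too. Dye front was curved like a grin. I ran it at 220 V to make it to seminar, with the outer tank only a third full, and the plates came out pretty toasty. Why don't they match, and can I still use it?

The mismatch is almost certainly smiling from overheating. At 220 V with little outer buffer to carry heat away, the centre of the gel got hotter and ran faster, leaving both edges high. Lane 15 is the giveaway, because the same extract also runs high when it sits at the edge.

You can still use it as a rough check that myoglobin is there. If you can see the dye front, divide each band's distance from its well by the distance to the front in that same lane. Similar values for lane 1, the middle lanes and lane 15 support their being the same protein, at about 17 kDa. Lanes 1 and 15 are also a fair direct comparison if the curve is symmetrical. I wouldn't take molecular weights or careful quantities from it, and I'd rerun it for a figure.

For the rerun, use fresh, cool running buffer, fill the inner chamber, check it for leaks and fill the outer tank to the mark. Run at about 80 V through the stack, then 100 to 120 V, which takes roughly an hour and a half for a Tris-glycine minigel. A 15% or 4 to 20% gel suits myoglobin. Put the pure protein right beside an extract near the middle, with the ladder close by, and load the outermost and unused wells with an equal volume of 1x sample buffer. If the plates still get hot, remake the buffer, since an overly concentrated batch draws too much current.

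Should a small offset survive on a flat gel, mix standard and extract in one lane, using similar amounts of myoglobin from each. A single band points to a salt or loading effect, while a doublet suggests a real difference, so check the standard's species and whether it is tagged.

Next time seminar looms, turn it down to 50 or 60 V and let it creep along while you're away.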